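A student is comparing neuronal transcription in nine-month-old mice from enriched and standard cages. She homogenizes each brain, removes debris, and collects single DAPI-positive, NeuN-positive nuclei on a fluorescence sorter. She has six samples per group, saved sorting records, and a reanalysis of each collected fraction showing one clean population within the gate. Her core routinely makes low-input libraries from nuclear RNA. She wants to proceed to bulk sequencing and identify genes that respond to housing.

**1. When does a neuronal preparation need extra depletion?**

The need can arise when adult brain cells are negatively selected with a non-neuronal antibody cocktail. Everything insufficiently labeled enters the neuronal tube. Purity may reach 90% or more, but endothelial cells or oligodendrocytes can also slip through, and their varying abundance can resemble differential expression. Findings differ from one laboratory to another, so users of that approach should check markers and yield themselves. Residual endothelium is addressed with about 10 µL of CD31 MicroBeads at the anti-biotin step, and residual oligodendrocytes may respond to earlier anti-O4 depletion.

**2. Does that reasoning call for a change here?**

It does not. She collected single nuclei because they were positive for NeuN, a neuronal marker. An endothelial or oligodendrocyte nucleus that carries no NeuN label goes to waste, so failing to bind an antibody cannot put it in her sample. Her reanalysis also confirms that the sorter collected the intended population. CD31 and O4 beads recognize cell-surface antigens and have no useful role with isolated nuclei. She should continue with her ordinary workflow.

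**3. What steps take her to the answer?**

First, she confirms from the records that the singlet and NeuN gates were applied consistently. Second, she extracts and quantifies RNA, balancing the housing groups across processing batches. Third, she submits every sample for the core's usual nuclear RNA library preparation. Fourth, she aligns the reads and counts intronic as well as exonic ones, because much nuclear RNA is unspliced. Fifth, she performs routine checks of depth, library complexity, marker expression and sample clustering. Sixth, she normalizes the counts and tests for a housing effect, accounting for batch and any shared cages and controlling the false discovery rate. Finally, she reports the findings as changes in the nuclear RNA of NeuN-positive neurons, noting that a few neuronal types, such as Purkinje cells, lack this marker.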